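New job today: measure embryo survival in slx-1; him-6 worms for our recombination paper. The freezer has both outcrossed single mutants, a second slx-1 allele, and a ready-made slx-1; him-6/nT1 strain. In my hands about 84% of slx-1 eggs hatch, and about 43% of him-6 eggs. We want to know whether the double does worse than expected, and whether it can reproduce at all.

First I need to build slx-1/hT2; him-6, using GFP-marked hT2. The ready-made strain is tempting, but homozygotes from nT1 mothers can give no live progeny even though they no longer carry the balancer. From hT2 I should expect around 15–20%. Extra plates would never expose the bias, since every mother would share the same history.

I'll check that the mutations were outcrossed at least four times and freeze the new stock early, because him-6 destabilizes the genome. Then I'll pick non-green L4s from green mothers and divide hatched eggs by eggs laid. Only this first homozygous generation counts, as later ones fluctuate. Independence predicts 0.84 × 0.43, or about 36%, so a value near half that would mean a synthetic reduction.

Separately, I'll try growing the double without a balancer for several generations and genotype the survivors. A continuing line rules out complete lethality. Repeating with the second allele will make a background suppressor less likely. The balancer effect is unexplained and strain background isn't fully excluded, so these checks matter.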